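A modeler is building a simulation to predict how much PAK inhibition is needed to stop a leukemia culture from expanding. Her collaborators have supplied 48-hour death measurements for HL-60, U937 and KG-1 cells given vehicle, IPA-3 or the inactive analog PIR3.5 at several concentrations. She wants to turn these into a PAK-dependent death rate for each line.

Each measurement arises from several causes of death. Assuming constant, additive rates, IPA-3 gives B + P + X, where B is baseline, P reflects PAK inhibition and X represents side effects. PIR3.5 gives B + Y, with side effects Y of its own.

Subtraction leaves P + X − Y, which equals P only if X = Y. In HL-60, Y can exceed P + X, making the difference negative while leaving P undetermined.

Evidence on which lines behave this way is sparse, so estimate Y in each by running vehicle and both compounds at 5, 10 and 20 μM, with density and duration fixed. Negligible Y argues against shared toxicity. Large Y must not be subtracted. Either way, assigning P requires an unrelated inhibitor or depletion that lowers phospho-PAK comparably and reproduces the killing.

P also depends on intracellular concentration, which varies with line and density. IPA-3 fluorescence tracks the amount per cell, and volume scales with diameter cubed, so:

Relative concentration = (treated mean fluorescence − untreated mean fluorescence) / diameter³.

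Measure unstained cells by cytometry after one hour (excitation 405 nm, emission 450 nm), and fit the validated rates against this exposure.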